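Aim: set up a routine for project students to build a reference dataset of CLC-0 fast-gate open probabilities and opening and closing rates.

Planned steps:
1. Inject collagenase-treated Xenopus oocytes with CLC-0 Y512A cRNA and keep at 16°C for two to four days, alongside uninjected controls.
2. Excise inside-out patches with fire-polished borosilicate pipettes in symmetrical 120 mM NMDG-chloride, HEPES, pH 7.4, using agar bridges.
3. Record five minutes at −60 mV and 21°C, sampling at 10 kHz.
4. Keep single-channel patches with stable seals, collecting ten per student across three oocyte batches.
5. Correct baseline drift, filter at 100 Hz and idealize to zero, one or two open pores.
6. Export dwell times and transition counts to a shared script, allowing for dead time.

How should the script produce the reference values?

CLC-0 has two pores with independent fast gates, plus a slow common gate that shuts both together. The zero-current level therefore has two meanings: a brief coincidence of fast closures, or an inactivated interval that can last seconds or longer. Five-minute recordings may well contain both, and Y512A cannot be assumed to eliminate slow gating. Pooling them would underestimate fast-gate open probability and opening rate, even if every student obtained similar numbers.

Filtering is a smaller concern. A 100 Hz filter gives a dead time of roughly 2 ms, whereas fast-gate dwells at this voltage are typically around ten to tens of milliseconds. Some events will be missed, but the plan allows for that. Endogenous channels are addressed by uninjected controls and the characteristic two equal conductance steps, while agar bridges and symmetrical chloride limit voltage offsets. The mutation may alter gating, so the values describe Y512A under these conditions.

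Within bursts, the fast gates follow a three-state scheme. If each pore opens at rate α and closes at rate β, the transitions from zero to one and one to two occur at 2α and α, while those from two to one and one to zero occur at 2β and β. Open probability, p, is α/(α + β), and the three occupancies should be (1 − p)², 2p(1 − p) and p².

Contamination by slow closures is the main risk, and a likely one, so the script needs two precautions. First, it should separate bursts using a cutoff fitted to the brief and long components of the zero-level dwell distribution, excluding the long closures. Second, it should check that the remaining occupancies are binomial, flagging excess zero-level time as possible residual inactivation. It should then fit α and β within bursts with the planned dead-time correction, calculate p for each patch, and report the means and spread across patches as the reference values.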